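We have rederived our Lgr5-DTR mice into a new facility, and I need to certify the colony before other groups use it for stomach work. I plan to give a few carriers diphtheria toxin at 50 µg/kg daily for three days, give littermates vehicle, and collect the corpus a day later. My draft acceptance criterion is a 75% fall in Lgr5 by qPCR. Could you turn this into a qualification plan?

Change the acceptance criterion to loss of chief cells, because your draft could reject a working colony. Bulk Lgr5 reflects both the number of expressing cells and the transcripts in each. As chief cells die, stromal R-spondin 3 rises and probably induces Lgr5 in surviving gland and isthmus cells. By your harvest, this can erase the entire drop. In situ hybridization is misled by the same survivors.

1. Keep the 24-hour harvest, since chief cell markers start returning by day three.
2. Stain matched corpus regions for gastric intrinsic factor (GIF), with GSII lectin and Ki67.
3. Count GIF+ cells in vertically cut glands, listing GIF+GSII+ cells separately.
4. Calculate each animal's depletion as 1 − (GIF+ cells per gland ÷ vehicle mean).
5. Accept near-complete basal loss, provided controls are intact and histology confirms that the cells are gone. No cutoff is validated, so start at 80–90% and refine it in a pilot.

Evidence for this Lgr5 behavior is limited, and laboratories report mixed results. Run your qPCR beside the pilot counts to see what happens in your colony.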